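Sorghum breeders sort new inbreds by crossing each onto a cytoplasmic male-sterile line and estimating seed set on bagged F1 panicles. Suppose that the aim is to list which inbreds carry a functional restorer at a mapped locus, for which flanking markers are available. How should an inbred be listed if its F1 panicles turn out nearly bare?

Bare panicles leave the question open. In greenhouse wheat with Aegilops kotschyi cytoplasm and the Pavon 1RS.1BL tester, some parents give nearly sterile F1s, yet the same single restorer copy gives ordinary seed set one backcross later. Whether your sorghum behaves likewise needs checking.

Pollinate the F1 with the tester's maintainer, select marker heterozygotes, and bag them beside sterile, single-copy restorer and normal-cytoplasm controls. Recovery demonstrates restoration in that background, without establishing allele strength or the fertility of other hybrids. List the inbred as unresolved until those panicles are scored.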